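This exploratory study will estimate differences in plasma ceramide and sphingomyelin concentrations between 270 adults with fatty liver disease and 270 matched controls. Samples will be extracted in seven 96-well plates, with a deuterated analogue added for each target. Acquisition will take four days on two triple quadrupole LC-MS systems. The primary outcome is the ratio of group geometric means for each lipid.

Concentrations will be assigned from the acceptable calibration nearest in time on the same instrument. A study-wide curve will not be the default, because labelled analogues do not ensure constant response ratios, and any proportional change in slope passes into the reported values.

Every plate will contain a full series in 2% albumin and six dispersed quality controls (QCs) of pooled plasma. Each instrument will also run a closing series. Matched pairs will be randomised across plates and instruments.

For each series, area ratio R will be regressed on concentration C as R = a + bC, weighted 1/C. Acceptance requires r² exceeding 0.99 and a minimum of six standards within 25% of nominal. Samples and QCs will be calculated as (R − a)/b.

Before unblinding, we will inspect slopes and QCs over time by lipid class and report QC coefficients of variation under both single and nearest calibration. Lipids will enter the group comparison only if QC variation is within 25%, with neither trends nor discontinuities. Curves may be combined only where slopes and QCs are demonstrably stable.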